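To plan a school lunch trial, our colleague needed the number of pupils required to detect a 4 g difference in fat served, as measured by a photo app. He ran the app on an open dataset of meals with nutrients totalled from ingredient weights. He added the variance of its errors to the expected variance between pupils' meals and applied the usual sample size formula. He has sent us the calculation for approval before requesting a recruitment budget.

Approval should wait until the dataset's fat values have been verified, because his calculation charges every recording mistake to the app. Imagine that one butter entry adds 600 g of fat to one of 900 meals. An error SD of 6 g becomes about sqrt(6² + 600²/900), or 21 g. With a true between-meal SD of 8 g, total variance rises from 100 to 500, and he would recruit five times as many pupils as necessary.

First, working from the labels alone, he should obtain quartiles, SDs and the smallest and largest values of mass and each nutrient in all splits. A long tail is expected, but a lunch weighing several kilograms needs explaining.

Second, he should compare every ingredient with its usual serving and reconcile the ingredient sums with the listed totals. An ordinary meal mass can sit beside a corrupt butter weight that still feeds into the fat value.

Third, he should examine the pictures of questionable meals. A correction requires evidence independent of the app, such as an obvious decimal error confirmed by the photograph. He should then rederive mass and every nutrient. Meals that really were large stay in, those that cannot be repaired leave the corrected copy, and all decisions are written down.

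Fourth, he should compare the same app estimates with both copies. Defining d as estimate minus reference, he needs MAE = mean(|d|), percentage error = 100 × MAE / that copy's mean reference, and agreement limits of mean(d) ± 1.96 × SD(d). Bland–Altman plots will show whether isolated meals still drive the spread. Those merit inspection, but poor prediction alone cannot justify dropping them, and doing so could leave the trial underpowered.

Finally, he should repeat the sample size calculation with each SD(d) and report both, along with the error statistics and how many records were fixed or excluded. The budget should rest on the corrected version. If he finds no faulty labels, his existing error estimate can be used.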